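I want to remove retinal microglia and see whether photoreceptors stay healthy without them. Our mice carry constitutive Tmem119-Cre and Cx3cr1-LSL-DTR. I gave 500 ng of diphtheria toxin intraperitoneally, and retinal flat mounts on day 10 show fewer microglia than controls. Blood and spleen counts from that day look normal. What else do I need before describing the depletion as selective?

Calling it selective now would overlook probable losses in the lung. Adult interstitial macrophages there express both Tmem119 and Cx3cr1, and die at roughly a tenth of the dose that reduces brain microglia. They can recover within a week, so even day 10 lung samples could mislead.

Screen both genes across organs and collect tissues where they overlap, always including lung. Give 0, 50, 150 or 500 ng, include injected receptor-negative littermates, and count retinal and peripheral cells on days 1, 3 and 7. Count interstitial and alveolar macrophages separately, and establish the retinal threshold yourself.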